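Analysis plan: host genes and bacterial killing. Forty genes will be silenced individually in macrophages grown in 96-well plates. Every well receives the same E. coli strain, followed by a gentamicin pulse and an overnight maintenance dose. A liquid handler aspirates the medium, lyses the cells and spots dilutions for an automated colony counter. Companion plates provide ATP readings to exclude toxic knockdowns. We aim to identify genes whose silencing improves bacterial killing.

Such screens normally call a hit when colonies fall and ATP holds steady. That rule also rewards knockdowns that let live bacteria out into the drug, and a whole-well ATP signal can hide the few dying cells responsible.

We will therefore reprogram the handler to rinse twice and dispense drug-free medium two hours before lysis. It will save the final rinse as a carryover control, then recover all the medium for plating (S) before preparing the lysate (L).

The interval will be validated first. Cell-free medium from infected wells will be incubated and spotted every 20 minutes, and any multiplication will trigger a shorter interval. Plate-reader absorbance is too insensitive for this purpose.

Knockdowns will be ordered by L/L0, where L0 is their own post-pulse count, with S/(S+L) and (S+L)/L0 tabulated too. A killing hit requires low retention together with a low released fraction at several harvest times. Candidates with high release will remain unresolved and go to live imaging, which can separate ejection from detachment of infected cells.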